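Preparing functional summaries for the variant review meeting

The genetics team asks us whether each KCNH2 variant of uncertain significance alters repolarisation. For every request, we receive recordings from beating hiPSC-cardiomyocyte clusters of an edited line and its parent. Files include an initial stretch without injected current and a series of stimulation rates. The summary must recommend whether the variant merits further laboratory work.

1. Base the recommendation on both spontaneous and paced APD90, testing each at 0.025. A paced result alone can wrongly clear a variant, probably because stimulation starts the beat before the lines separate in late diastole.
2. Take paced values near 1 Hz, or lower where possible, and list the fraction captured at every rate. Faster trains drop the clusters with the longest action potentials.
3. Average at least ten consecutive stable beats per mode. Include upstroke velocity, APD20 and the voltage just before the upstroke, since the most negative voltage can look normal.
4. When only spontaneous APD is prolonged, examine cycle length. Rate is an unlikely cause if the variant beats at least as fast. Otherwise, compare clusters with similar cycle lengths.
5. Recommend follow-up if either endpoint shows a credible difference. Request hERG deactivation measurements when depolarised take-off, slower upstroke and longer APD20 occur together and pacing removes the take-off gap, because this suggests a diastolic mechanism.
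6. Label that mechanism provisional. Its support is limited, so seek confirmation in another clone.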